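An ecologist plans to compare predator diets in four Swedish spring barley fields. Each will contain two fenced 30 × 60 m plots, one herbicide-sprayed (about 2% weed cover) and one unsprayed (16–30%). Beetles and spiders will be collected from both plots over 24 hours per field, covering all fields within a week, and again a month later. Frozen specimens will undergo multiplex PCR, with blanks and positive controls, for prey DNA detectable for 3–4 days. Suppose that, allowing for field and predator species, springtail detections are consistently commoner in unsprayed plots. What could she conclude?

The obvious reading is that predators eat springtails more often where weeds are left unsprayed. Because prey DNA persists for 3–4 days, a predator could have fed in one plot and been caught in the other. However, the plots are large and fenced, and occasional crossings would blur a difference rather than create one. Both plots in each field are sampled together, so they share weather and timing, while predator species is accounted for and blanks monitor contamination.

The reading therefore holds. In these fields, a larger proportion of predators had recently eaten springtails in unsprayed plots, plausibly because weed cover supports more springtails, although she has not tested that mechanism.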